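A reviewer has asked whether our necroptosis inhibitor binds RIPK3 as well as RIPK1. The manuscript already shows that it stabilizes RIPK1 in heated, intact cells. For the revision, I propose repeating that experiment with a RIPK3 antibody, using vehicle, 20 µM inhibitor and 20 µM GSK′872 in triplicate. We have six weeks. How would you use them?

Spend them on recombinant RIPK3 kinase domain from your cells' species. GSK′872 is a true binder, but it does not detectably shift endogenous mouse or human RIPK3. Your proposal could easily yield three overlapping curves that answer nothing.

Melt the purified domain with SYPRO Orange, comparing an inhibitor titration against vehicle and 30 µM GSK′872. Then measure kinase activity by ADP detection, including 1 µM GSK′872. Once the reference works in both, stabilization and inhibition by your compound support RIPK3 binding, while the absence of both argues against it.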